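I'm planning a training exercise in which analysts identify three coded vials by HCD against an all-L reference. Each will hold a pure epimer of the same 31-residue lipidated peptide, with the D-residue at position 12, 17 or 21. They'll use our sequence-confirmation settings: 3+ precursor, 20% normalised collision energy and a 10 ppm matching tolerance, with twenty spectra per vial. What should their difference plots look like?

Best answer: You are borrowing settings that were chosen to answer another question. A method built to show that the expected peaks are present has never had to show that their heights respond to a subtle change. It can do its original job flawlessly and be useless for the new one.

Sequence confirmation needs only the right masses, which all your vials share. Decoding them needs intensity changes that track the site, and the 3+ ion of this peptide doesn't supply them. Expect good ladders and plots with no dependable pointer to the D-residue. Your trainees would probably blame their own technique. Lower proton mobility might sound helpful, but the outcome goes the other way, and there is no established explanation.

Have them select 4+ instead. They should scale each fragment to the summed intensity of all matched fragments, subtract the reference, and plot the doubly charged y ions along the sequence. The biggest significant gain should come from cleavage about one or two bonds on the C-terminal side of the D-residue. For your answer key, that means around y19 or y18 for position 12, y14 or y13 for position 17, and y10 or y9 for position 21. Accept a window of about three residues, and keep any extra vials within positions 11 to 21, because epimers nearer the ends lack a clear marker.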